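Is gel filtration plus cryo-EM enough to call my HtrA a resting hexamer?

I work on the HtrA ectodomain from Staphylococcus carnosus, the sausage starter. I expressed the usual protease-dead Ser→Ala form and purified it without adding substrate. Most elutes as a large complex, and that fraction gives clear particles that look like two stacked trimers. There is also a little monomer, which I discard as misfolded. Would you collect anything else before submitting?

Yes, you need sizing data for the enzyme with its serine intact. A protease-dead HtrA can form well-ordered hexamers even though its wild-type counterpart is a monomer. Your images cannot decide the matter, because you selected the large fraction and cryo-EM mostly misses such small monomers anyway. Stop discarding the late peak, too. Gram-positive ectodomains can be properly folded as single chains, despite the family's reputation for trimers.

Here is what I would do.

1. Build the wild type with exactly your present tag and domain limits.
2. Isolate both versions by native nickel chromatography and gel filtration, retaining everything that forms a peak. Try this before worrying about autolysis, which can be slight.
3. Establish by SDS-PAGE that the wild type is unclipped, and show that 10 µM of it cuts 10 µM β-casein at 37°C.
4. Compare the two on one calibrated column at 10, 50 and 200 µM. A peak that advances with concentration suggests self-association. Include buffers from roughly pH 6 to 9, as low pH dissociates certain HtrAs.
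5. Estimate subunits as apparent mass divided by sequence mass. Slightly above one can still mean monomer. Use multi-angle light scattering where you are unsure.
6. Rechromatograph the individual peaks, since monomer and hexamer may equilibrate slowly.
7. Take the resting state from the full-length, active, substrate-free wild type, or mark it provisional if you cannot get any.

Someone will probably suggest stripping out copurified peptides instead. Looking for them by mass spectrometry, refolding and adding substrate back are useful follow-ups, but they cannot exclude an effect of the substitution itself.

The evidence here is narrow: the mutation effect is known from one family member, and its mechanism is open. Your wild type may agree with your mutant, in which case your claim stands. Otherwise, publish the structure as a mutant-associated hexamer that could still be relevant to the substrate-bound or membrane-anchored enzyme.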